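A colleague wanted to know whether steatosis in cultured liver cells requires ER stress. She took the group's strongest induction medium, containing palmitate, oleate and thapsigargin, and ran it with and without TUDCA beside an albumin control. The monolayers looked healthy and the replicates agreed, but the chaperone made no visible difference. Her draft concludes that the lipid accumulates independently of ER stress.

The conclusion is premature, because a medium tuned for maximal steatosis can conceal chaperone rescue entirely, however healthy the cells look. An effect present at 50 µM palmitate or below can be gone by 200 µM. Lipid that forms without any added stressor explains part of this, and her albumin control cannot measure it. The chaperone might also be overwhelmed, although that is untested.

She should repeat the work across 0, 50, 100 and 200 µM palmitate, holding oleate at 25 µM. Every load needs wells with and without 1 µM thapsigargin, each with and without 500 µM TUDCA pretreatment. The gap between stressed and fatty-acid-only wells shows what the stressor contributes. Dividing the drop caused by TUDCA by that gap gives the fraction rescued. Since thresholds may vary, she should pick her lowest load with a convincing gap and confirm the result in fresh cultures.

She should also verify that TUDCA suppresses CHOP and spliced XBP1 at around 4 hours. Otherwise, unchanged lipid tells her little.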